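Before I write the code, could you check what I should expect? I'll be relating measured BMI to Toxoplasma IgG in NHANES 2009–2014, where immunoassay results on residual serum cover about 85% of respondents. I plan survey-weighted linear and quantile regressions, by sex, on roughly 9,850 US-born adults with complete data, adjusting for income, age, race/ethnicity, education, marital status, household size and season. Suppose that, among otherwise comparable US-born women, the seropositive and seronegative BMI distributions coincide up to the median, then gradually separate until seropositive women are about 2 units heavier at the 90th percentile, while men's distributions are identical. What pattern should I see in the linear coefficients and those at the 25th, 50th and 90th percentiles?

Let's draw the gap between seropositive and seronegative women against percentile. It sits at zero up to the median, then climbs to 2 BMI units at the 90th. Quantile regression reads the height of that curve, while linear regression reads approximately the area beneath it. With a steady climb, we get 0.4 from the median to the 90th percentile, plus roughly 0.2 to 0.3 from the top tenth.

Now suppose we got the wrong pattern although the weights and covariates looked fine. Working backwards, the step we couldn't see is who had leftover serum and complete data. Losing very heavy people equally from both groups would change the gap only modestly. To erase or create 2 units, we would need substantial losses that depend jointly on BMI and serostatus after adjustment, and only in women. With about 85% serum coverage and an infection most people don't know they have, that is unlikely.

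We could also mistake imprecision for absence. If roughly a tenth of about 5,000 women are seropositive, only around 50 of them lie above their 90th percentile. Rough standard errors might be 0.4 to 0.5 for the mean difference and about 1 at that percentile. That leaves the expected coefficients unchanged, but either interval could include zero, and we need the survey strata and clusters to estimate those intervals properly.

So for women, we expect coefficients near zero at the 25th and 50th percentiles, about +2 at the 90th, and a smaller positive linear coefficient of roughly +0.6, depending on the shape of the tail. For men, we expect all four near zero. A modest, possibly nonsignificant mean difference alongside a larger upper-tail coefficient is just what your scenario should produce.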